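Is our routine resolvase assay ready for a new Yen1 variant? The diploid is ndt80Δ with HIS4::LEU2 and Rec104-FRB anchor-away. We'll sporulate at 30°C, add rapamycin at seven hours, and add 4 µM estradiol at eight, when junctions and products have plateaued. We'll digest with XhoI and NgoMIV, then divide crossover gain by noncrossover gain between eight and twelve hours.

Assigning new product to an induced enzyme is risky if the cell is still making that product from material the enzyme can take. Ordinary ndt80Δ cells keep forming breaks, and an unbiased nuclease can seem to favour crossovers, probably because it consumes young intermediates that were bound to become noncrossovers.

For that to happen, intermediates must still be arriving when the nuclease appears. In your strain, rapamycin pulls an essential break-forming protein out of the nucleus, and you induce on the plateau that follows. Junctions have had seven hours to accumulate, and no ongoing noncrossover production remains to be displaced.

Run it as written, expressing each product as a percentage of lane signal. Read a ratio near one as little or no bias, and a much higher one as crossover bias.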